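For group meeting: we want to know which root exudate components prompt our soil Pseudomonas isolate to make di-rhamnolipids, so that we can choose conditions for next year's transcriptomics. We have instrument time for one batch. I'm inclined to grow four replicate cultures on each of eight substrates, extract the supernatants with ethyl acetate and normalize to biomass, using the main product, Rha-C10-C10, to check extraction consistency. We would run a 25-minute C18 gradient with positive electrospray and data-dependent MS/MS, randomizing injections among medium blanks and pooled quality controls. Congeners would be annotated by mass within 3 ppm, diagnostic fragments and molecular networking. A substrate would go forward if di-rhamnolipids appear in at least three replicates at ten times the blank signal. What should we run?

We are assuming that this isolate can make di-rhamnolipids, yet the only product we have named carries one rhamnose. Making Rha-C10-C10 requires RhlA and RhlB, while adding the second sugar requires RhlC, which is encoded separately. Some pseudomonads lack it and make only mono-rhamnolipids. Our main product does not prove that ours is one of them, but it makes the possibility real. If so, no substrate could work, and we might spend our only batch on eight negatives, or select conditions from misassigned trace signals.

Could the analysis itself hide a real product? Negative mode is more usual, but rhamnolipids form good sodium and ammonium adducts, so positive mode should serve. Ethyl acetate may recover the more polar di-rhamnolipids less completely, though probably not so poorly that substantial production vanishes. In-source loss of rhamnose could make a di-rhamnolipid resemble a mono-rhamnolipid, but the gradient should separate the genuine compounds. Blanks, randomization and pooled controls cover background and drift.

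False positives worry us more if there is no true product. Accurate mass, rhamnose losses and shared lipid fragments can place an adduct or related glycolipid in the right network without proving its structure. Ten times a nearly empty blank is also an easy threshold, and a systematic artifact would repeat across replicates. An authentic retention time would settle most such cases.

So before growing the cultures, we should search the isolate's genome for an intact rhlC homolog, sequencing it if necessary, since a failed PCR could simply reflect divergent primer sites. If the gene is there, we run the batch as designed, adding a Rha-Rha-C10-C10 standard and requiring a match in retention time and fragments. If it is absent, we use the same batch to ask which substrates induce mono-rhamnolipids, and build next year's transcriptomics around that.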